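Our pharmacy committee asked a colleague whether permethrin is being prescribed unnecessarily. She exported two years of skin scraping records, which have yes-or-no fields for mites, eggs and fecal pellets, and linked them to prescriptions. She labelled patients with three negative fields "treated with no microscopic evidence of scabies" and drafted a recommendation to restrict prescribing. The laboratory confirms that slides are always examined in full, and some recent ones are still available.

The export has nowhere to record a severed mite or a hatched eggshell. Both are common in scrapings, and readers may dismiss them even during a full examination. Some apparently unnecessary prescriptions may therefore belong to patients whose slides held evidence of scabies.

She should begin by asking the readers what they did with fragments. If they reliably entered them as mites or eggs, this undercount does not apply.

Otherwise, readers trained with reference images should re-examine all usable slides at 100×, keeping five results apart. Mites require mouthparts plus most of the body in the same field, and eggs require a whole shell. Mite fragments cover pieces with mouthparts, loose legs and body portions, even those showing merely a long bristle or some spines. Eggshell fragments cover V-shaped joined halves, boat-shaped single halves, slivers and scraps. Pellets count in piles only, and need two experienced readers when they stand alone. Slivers and scraps should be photographed and checked by someone else before disposal.

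She can then divide slides with any accepted feature by slides reread, compare this with the three-field result for those same slides, and see how much depends on slivers or scraps alone. The prescription linkage should be rerun for those patients.

Where rereading is impossible, the proportion "with mites, eggs or fecal pellets recorded" is a lower bound on microscopically confirmable scabies. Her label for everyone else should become "none of these three recorded; fragments were not recorded separately".

Up to around a third of positives could be missing, but she should not multiply the count by 1.5. The evidence for that size is narrow, and the local loss depends on reader habits and on how often pellets accompany fragments.

The recommendation should be withdrawn for now. Scrapings can miss an infestation altogether, so even a slide negative in all five categories does not show that treatment was unnecessary.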